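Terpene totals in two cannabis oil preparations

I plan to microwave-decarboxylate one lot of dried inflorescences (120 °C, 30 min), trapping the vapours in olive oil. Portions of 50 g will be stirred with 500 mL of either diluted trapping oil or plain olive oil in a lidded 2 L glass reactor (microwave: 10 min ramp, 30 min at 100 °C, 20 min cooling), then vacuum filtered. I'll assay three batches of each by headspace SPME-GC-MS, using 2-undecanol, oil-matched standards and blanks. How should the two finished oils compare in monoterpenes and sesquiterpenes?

The recovered terpenes are heated a second time, at 100 °C, and then vacuum filtered, which raises the question of whether they are simply lost again. For that to erase the difference, most of them would have to leave the oil.

That is unlikely here. Monoterpenes boil at about 155 °C or above and dissolve very well in olive oil. Even at 100 °C, their concentration in the oil should be, roughly, several hundred times that in the air above it. With about 1.5 L of headspace over 0.5 L of oil, only around a percent would be in the vapour at once. The lid limits escape, no gas is being swept through, and filtration is brief and follows cooling. Both preparations should also lose similar fractions, which preserves their ranking.

The oil made with trapping oil should therefore be clearly richer in monoterpenes such as myrcene, pinene and limonene. These evaporate most readily during decarboxylation, so plain oil extracts only what remains in the plant, whereas trapping oil returns part of what left. The size of the gain depends on capture efficiency and your dilution.

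Sesquiterpenes such as caryophyllene and humulene are much less volatile. They mostly stay in the inflorescences and enter both oils during extraction, so their levels should be similar, or slightly higher with trapping oil. Overall, expect that preparation to have a higher terpene total and a higher ratio of monoterpenes to sesquiterpenes.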